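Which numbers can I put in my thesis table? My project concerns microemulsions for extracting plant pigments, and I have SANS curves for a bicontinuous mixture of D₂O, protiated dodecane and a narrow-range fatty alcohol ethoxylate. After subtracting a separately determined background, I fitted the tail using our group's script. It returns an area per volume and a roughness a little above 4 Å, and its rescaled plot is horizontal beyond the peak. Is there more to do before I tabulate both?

Tabulate both as ordinary Porod results, once you have confirmed that the script uses the standard equations. It should fit I = Kq⁻⁴exp(−q²t²), display q⁴exp(q²t²)I against q, and compute S/V = πφ(1−φ)K/Q. Here t is the roughness, Q is the integral of q²I over q, and φ is the fraction of oil in the oil-plus-water volume.

What settles the matter is your choice of surfactant. Trouble with this calculation comes when large, hydrogenous sugar heads sit between D₂O and protiated oil. They are thought to create an additional contrast level whose scattering partly cancels the damping, so the fitted roughness drops and the area climbs. People working with such films have to call their values apparent, or withhold them when no plateau exists.

A fatty alcohol ethoxylate has no sugar head, and your horizontal plot already shows that the single blurred step describes the tail. Your roughness is also typical of this surfactant class. State the fitting range, background and treatment of Q in the caption, add error bars, and carry on writing.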